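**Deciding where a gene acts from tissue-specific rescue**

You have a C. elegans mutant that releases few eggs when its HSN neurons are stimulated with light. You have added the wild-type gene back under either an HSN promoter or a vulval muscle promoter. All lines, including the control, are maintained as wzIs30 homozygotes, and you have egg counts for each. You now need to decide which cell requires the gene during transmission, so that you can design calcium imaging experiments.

A quick reading could send you to image transmission when the rescue actually repaired neuronal development. Homozygous wzIs30 leaves some animals with abnormal HSNs. A mutation may increase that susceptibility, and a rescue construct may lessen it or add damage of its own. Having wzIs30 in every line therefore does not guarantee a fair comparison.

**Remedy.** Assign the site of action using wzIs30 heterozygotes, which ordinarily have normal HSNs and respond readily.

1. Build and genotype mutant and wild-type parents, each with and without wzIs30. Keep all of them homozygous for lite-1(ce314), which removes blue-light avoidance, and lin-15(n765ts), which wzIs30 rescues.
2. Mate wzIs30-homozygous males to hermaphrodites of the same background that lack it. For rescue groups, use mutant mothers carrying the rescue construct with a marker distinguishable from YFP.
3. Select late L4 daughters that show YFP, which excludes self progeny. In rescue groups, require the rescue marker too.
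4. Hold them for 24 hours on all-trans retinal, with parallel groups given none.
5. Illuminate about 20 animals per group with blue light for 60 seconds. Score eggs, latency and the fraction that fail to respond.
6. Use YFP to examine HSN cell bodies, processes and vulval synapses in the control, the mutant and every rescue line.
7. Set up new matings for each repeat, since selfing brings homozygotes back.

**Reading the outcome.** If all groups have normal HSNs and one construct restores laying, image that tissue. If the mutant's HSNs are still malformed, rescue cannot be credited to signaling alone. If the deficit disappears in heterozygotes, reconsider the imaging project.

**Cautions.** Discarding bloated homozygotes is a risky shortcut, because a mutation that causes egg retention makes you select differently in each group. The frequency of the damage and its effect on counts are unmeasured, so rely on your own inspection.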